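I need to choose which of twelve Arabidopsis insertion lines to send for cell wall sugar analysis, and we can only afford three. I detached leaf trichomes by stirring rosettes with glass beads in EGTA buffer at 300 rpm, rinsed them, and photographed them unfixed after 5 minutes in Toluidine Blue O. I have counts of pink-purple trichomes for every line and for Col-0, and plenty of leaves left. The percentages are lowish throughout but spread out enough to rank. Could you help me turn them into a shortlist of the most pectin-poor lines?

Restain for about an hour before you rank anything. Gently stirred trichomes take up this dye slowly, so most are still clear or faint at 5 minutes even when they contain pectin. Vortexed ones colour within that time, probably because injury lets the dye in. Your present ranking could therefore pick out the lines that survived handling best, and you would pay to analyse the wrong three.

1. Release trichomes from every line and Col-0 with the same stirring speed and duration, and rinse them.
2. In closed tubes, mix 20 µL of suspension with 20 µL of 0.02% (w/v) aqueous dye, giving 0.01%. Keep the tubes dark at room temperature.
3. First examine Col-0 and a few lines from both ends of your ranking at 5, 30, 60 and 120 minutes. Include vortexed Col-0 to confirm that the dye works. The hour rests on qualitative observation, so this pilot checks it for your plants.
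4. Choose a single time at which the stained fraction has stopped rising in all pilot lines, probably 60 minutes, and use it for the full set.
5. Mount in water and classify whole trichomes under brightfield as pink-purple, blue-green, mixed or faint/unstained. Both even and speckled pink-purple indicate acidic pectin. Ignore adhering clumps, which are probably leaf debris.
6. Divide each count by all trichomes examined. Dropping pale cells or scoring only broken ends could bring the damage bias back. If many remain pale, stain for longer before interpreting them.
7. Stain a separate aliquot of each candidate with Ruthenium Red, a pectin stain that is not visibly affected by the release method.

Shortlist the lines that stay paler than Col-0 after staining has levelled off and that also look weak with Ruthenium Red. If the differences vanish with time, the original counts give you no grounds for calling any line pectin-poor.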